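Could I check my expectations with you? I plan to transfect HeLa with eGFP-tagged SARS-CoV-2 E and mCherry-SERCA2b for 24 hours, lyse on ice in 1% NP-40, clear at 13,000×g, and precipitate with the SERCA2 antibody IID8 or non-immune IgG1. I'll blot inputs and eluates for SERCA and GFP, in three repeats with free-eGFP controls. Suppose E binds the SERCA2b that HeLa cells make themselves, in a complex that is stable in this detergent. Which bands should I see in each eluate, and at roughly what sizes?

I'll start with the sizes. Native SERCA2b is about 115 kDa, and mCherry adds 27, giving roughly 140. E is about 8 kDa, so its eGFP fusion should run near 35 to 37. IID8 recognises human SERCA2 and should capture both pumps.

Could the tagged pump use up the antibody? A microgram of IgG offers about 13 pmol of binding sites. If SERCA were roughly 0.01 to 0.1% of 500 μg of lysate, I would have 0.4 to 4 pmol of native pump. Severalfold overexpression might approach the capacity, but a few micrograms should cover it, and even limiting antibody would sample both forms in proportion. Overexpressed E is also unlikely to be so scarce that the native pump gets none.

I also wonder whether E might come down only with the tagged pump. The GFP band cannot tell me which form carried it, but native binding is given here, and the complex survives the detergent. Solubilised complexes will stay in the supernatant at 13,000×g. The tagged pump may therefore add to the signal without changing the expected pattern. To demonstrate native binding independently, I would include cells transfected with E alone.

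In the IID8 eluate, I expect two SERCA bands, at roughly 110 to 115 and 140 kDa, and a GFP-reactive E band near 36 kDa, probably representing a modest fraction of the input. The non-immune IgG1 eluate should have none of these beyond faint background. With free eGFP, IID8 should still recover the pumps, while the 27 kDa GFP band stays in the input. Either antibody's eluate may show heavy and light chains near 50 and 25 kDa if the secondary detects mouse IgG. I would elute with gentle warming, because boiling can aggregate SERCA.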